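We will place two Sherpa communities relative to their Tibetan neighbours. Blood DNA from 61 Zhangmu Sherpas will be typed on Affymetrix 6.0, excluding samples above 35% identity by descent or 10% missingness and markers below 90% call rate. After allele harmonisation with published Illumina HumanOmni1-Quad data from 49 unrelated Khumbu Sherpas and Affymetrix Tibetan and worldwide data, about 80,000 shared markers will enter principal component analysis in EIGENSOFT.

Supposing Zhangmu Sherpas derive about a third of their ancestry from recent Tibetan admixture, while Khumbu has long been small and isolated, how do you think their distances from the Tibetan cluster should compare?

Let's draw a Tibetan cluster and an ancestral Sherpa point, then ask what moves each community. An admixed person's position in PCA is approximately the ancestry-weighted average of the sources, so we slide Zhangmu about a third of the way towards the Tibetans. Khumbu receives no such pull. Its small size and isolation also let allele frequencies drift across the genome, which adds distance and may give it a component of its own.

Now we should ask whether the arrays could produce that separation, since Khumbu alone was typed on Illumina. To rival real drift across 80,000 markers, we would need widespread calling bias or a sizeable set of badly mismatched alleles. Shared markers normally agree very well after quality control and harmonisation, so this is unlikely to change the order. We can check cheaply that ambiguous A/T and C/G markers are gone and that the Khumbu axis does not rest on a few extreme loadings.

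We also notice that a 35% identity-by-descent cutoff retains second-degree relatives, who share about 25%. A large Zhangmu family could pull out its own component. A few pairs among 61 people, though, would more probably produce outliers on a lesser axis than move the whole community beyond Khumbu.

So we expect Zhangmu to lie closer to the Tibetan cluster and Khumbu farther away. Along the main Sherpa-Tibetan axis, Zhangmu should sit at roughly two thirds of the distance of its unadmixed Sherpa source, and probably less than two thirds of Khumbu's distance, given Khumbu's extra drift. Recent admixture should also spread Zhangmu individuals towards the Tibetans according to their ancestry. We will see this best in a regional PCA, because continental differences dominate the worldwide one, and Khumbu's greater distance need not imply an earlier split.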